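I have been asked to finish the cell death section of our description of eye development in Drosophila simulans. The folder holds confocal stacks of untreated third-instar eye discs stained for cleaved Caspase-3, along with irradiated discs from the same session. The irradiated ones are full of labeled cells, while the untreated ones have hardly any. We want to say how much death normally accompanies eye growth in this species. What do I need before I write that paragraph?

I should stain untreated siblings with anti-cleaved Dcp-1, starting at 1:200, before calling death low. In melanogaster, Caspase-3 staining can detect induced death yet miss normal death, so my irradiated discs don't establish baseline sensitivity. I'll locate the furrow with phalloidin and measure the labeled fraction of the eye field ahead of it, where Dcp-1 may reveal a band. That evidence is thin, labs disagree, and my species differs, so I must check for myself. If both stains are nearly blank, I'll write "little detected with either marker," without claiming that nothing dies.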